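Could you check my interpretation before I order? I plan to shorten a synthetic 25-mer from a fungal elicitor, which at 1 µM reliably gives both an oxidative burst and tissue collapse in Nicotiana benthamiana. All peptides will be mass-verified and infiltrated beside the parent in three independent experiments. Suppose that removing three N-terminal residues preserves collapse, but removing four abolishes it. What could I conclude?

You would be drawing a boundary from a fragment's failure, and fragments sometimes fail merely because they are presented alone, probably through poor stability or folding. Some elicitor cores trigger a burst as free peptides but kill only when attached to a carrier protein, so a peptide series wrongly makes them look inactive.

That trouble requires a core that loses its killing activity when free. Your synthetic parent kills reliably, so peptides are a suitable format for this mapping, and each leaf will carry a positive control made in the same way.

You could conclude that the first three residues are dispensable, and that the 22-mer marks the N-terminal limit for death caused by free peptide at 1 µM. Order the series as planned, and report the boundary in those terms.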